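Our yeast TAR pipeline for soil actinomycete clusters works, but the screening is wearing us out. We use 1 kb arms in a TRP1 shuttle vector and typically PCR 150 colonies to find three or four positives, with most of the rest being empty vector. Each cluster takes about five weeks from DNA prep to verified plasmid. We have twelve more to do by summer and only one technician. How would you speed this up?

I'd keep your 1 kb arms and add counterselection, since most empty vector comes from end joining. Assemble left arm, pADH1, unique cut site, URA3, right arm, and linearize. Reclosure restores URA3, while capture removes it. Plate a ura3 host such as VL6-48N on tryptophan dropout with 1 mg/ml 5-FOA. Synthetic 50 bp hooks in pCAP03 eliminate arm cloning but can fail on GC-rich clusters.

Cut the genomic DNA just outside the arms, with restriction enzymes or Cas9, because nearby ends recombine much better. For vectors you've already built, add the cassette or try a dnl4 deletion host to suppress end joining.

Screen pools of ten colonies with one internal PCR, then check both junctions in individuals from positive pools. Rescue into E. coli and send for whole-plasmid sequencing.

Order all primers and guides now and pilot two clusters, since the gain is hard to predict. Then run staggered batches of three or four. Outsource any that fail twice.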